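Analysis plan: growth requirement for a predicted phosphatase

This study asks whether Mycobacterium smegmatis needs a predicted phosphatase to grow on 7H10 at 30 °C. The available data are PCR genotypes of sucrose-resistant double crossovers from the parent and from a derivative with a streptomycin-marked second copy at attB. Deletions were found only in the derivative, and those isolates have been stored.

Conventionally, this contrast would be taken to prove essentiality, but viable mutants can also fail to emerge from counterselection. Our endpoint will therefore be removal of the second copy from a confirmed deletant. We will introduce equal amounts of empty or gene-bearing hygromycin attB vector, select hygromycin alone with extended incubation, and count streptomycin-sensitive replacements per microgram, verified by PCR and Southern blot. Comparable yields will establish dispensability and supply the null. Gene-bearing replacements alone will support essentiality. Rare nulls will be sequenced for suppressors, and failure of both vectors will prompt depletion.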